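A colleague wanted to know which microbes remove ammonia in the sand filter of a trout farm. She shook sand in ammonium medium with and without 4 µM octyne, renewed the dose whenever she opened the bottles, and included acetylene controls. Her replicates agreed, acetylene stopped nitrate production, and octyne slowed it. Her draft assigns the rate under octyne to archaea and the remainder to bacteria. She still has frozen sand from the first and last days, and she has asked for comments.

Measure bacterial amoA in the frozen sand before attributing anything to archaea. If copies rose in the octyne bottles while nitrate accumulated, bacteria were probably still oxidizing ammonia there.

The draft's controls cannot exclude this. Replicates can agree while all being partly inhibited, and acetylene's success says nothing about octyne's. Renewing the dose is no guarantee either. The evidence for escape comes from gene counts and modeling in stream sediment, so filter sand needs its own test.

The error could reverse her conclusion. With no growth and unaffected archaea, the octyne rate divided by the control rate is R = a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity surviving. Her calculation assumes f is zero. If it were one half, sand without any active archaea would appear half archaeal.

Should bacteria have grown, she should estimate f by fitting a two-group growth model to nitrate and gene counts from all treatments together. Meanwhile, the draft should say "octyne-resistant nitrification, possibly including bacteria."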